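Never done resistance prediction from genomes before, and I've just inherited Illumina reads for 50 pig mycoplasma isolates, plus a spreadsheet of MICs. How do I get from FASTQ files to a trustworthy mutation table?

Trim with fastp, then run Snippy against a complete, annotated genome of your species, aiming for at least 30-fold depth. Also assemble with Shovill to confirm species and catch acquired or divergent genes that mapping misses. Use translation table 4 throughout, because TGA encodes tryptophan in mycoplasmas.

Tabulate gyrA, gyrB, parC and parE for fluoroquinolones, 23S rRNA and proteins L4 and L22 for macrolides, and 16S rRNA for tetracyclines. Record depth, allele fraction, and both native and E. coli numbering. Mark poor coverage as missing, and check whether the reference itself carries resistance alleles.

Inspect key sites in IGV, since Snippy can drop mixed calls. Then join the MICs by isolate ID and recheck disagreements, treating new associations cautiously because related isolates share irrelevant mutations. If a high fluoroquinolone MIC stays unexplained, search that assembly with the ParC protein using tblastn, in case a divergent second copy carries the mutation (GyrA will also match).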